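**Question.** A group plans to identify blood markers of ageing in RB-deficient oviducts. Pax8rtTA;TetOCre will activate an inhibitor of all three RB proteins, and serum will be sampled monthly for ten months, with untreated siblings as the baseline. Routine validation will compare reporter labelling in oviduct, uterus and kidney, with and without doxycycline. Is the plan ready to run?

**Model answer.** The baseline is assumed inactive everywhere but verified only locally. Nominally disabled systems often retain consequential activity. A bacterial polymerase mutant traditionally treated as unable to bind a stress signal, for example, understates that binding site's role, possibly because some binding remains.

Here, uninduced Cre could create expanding clones in unsampled organs. The "normal" serum would then come from diseased animals.

Indeed, this driver recombines in thymic epithelium without doxycycline, even when the oviduct doesn't, and RB family inhibition causes lethal overgrowth within about two months. The plan isn't ready. Validation must cover sites of potential harm as well as promoter expression. The group should collect thymus, especially from untreated reporters, and score keratin-positive cells. If these are labelled, it should pilot the real genotype with and without doxycycline, and validate another driver if the thymus overgrows.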